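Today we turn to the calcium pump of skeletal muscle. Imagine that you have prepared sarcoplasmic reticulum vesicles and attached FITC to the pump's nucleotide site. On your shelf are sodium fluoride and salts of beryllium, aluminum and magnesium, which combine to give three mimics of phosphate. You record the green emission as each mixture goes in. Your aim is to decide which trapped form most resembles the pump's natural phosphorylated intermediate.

These traces arise because fluorescein responds to its surroundings. Brightening is consistent with the actuator domain shielding the dye, and dimming with the actuator and nucleotide domains parting. But the detector also records anything else that dims the dye.

Aluminum fluoride can do just that. On the stomach's proton pump, its apparently nonspecific quenching buries real signals, which amount to less than ten percent. You could easily announce a conformation that does not exist. Would your controls save you? Omit fluoride, and there is no complex. Omit the label, and there is nothing to quench. Even inhibition is no reassurance, because the complex can stop the pump while also spoiling the signal.

So first, set that trace aside and investigate the aluminum state structurally.

Second, stir about 7 µg/mL labeled vesicles in potassium-free buffer with 1 mM MgCl₂, at pH 7.0 and 37 °C, exciting at 495 nm and reading at 515 nm. These are gastric conditions, so treat them as a starting point, and add EGTA to remove calcium.

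Third, make the real intermediate, E2P, with 5 mM MgCl₂ and 5 mM phosphate, and confirm that it forms.

Fourth, give one fresh sample 1 mM BeSO₄ with 4 mM NaF, and another 5 mM MgCl₂ with 10 mM NaF. Wait at least seven half-times.

Fifth, allow for dilution and drift, calculate 100 × (plateau − baseline)/baseline, and ask which matches E2P in sign and size. A match says nothing about the luminal gate.

Sixth, look for half-times within about twofold of phosphorylation or inhibition. Measure activity with p-nitrophenyl phosphate, since the label excludes ATP.

Finally, the quenching mechanism is unsettled and each pump needs testing. Add every complete mixture to free dye and denatured labeled vesicles, checking for acidification. Any response means interference, which you cannot simply subtract because free and bound dye may differ. Aluminum earns a place only by passing at a concentration that inhibits completely.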